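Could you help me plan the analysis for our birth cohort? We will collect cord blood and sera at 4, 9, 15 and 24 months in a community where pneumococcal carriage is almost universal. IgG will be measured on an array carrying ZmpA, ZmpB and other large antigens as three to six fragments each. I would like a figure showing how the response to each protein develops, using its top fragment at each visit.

A quick figure drawn that way is liable to show ZmpB as a response that never matures. In heavily colonised children of these ages, binding to its conserved N-terminal region stays high while responses to its other fragments develop. The top fragment hides that development, and it dominates even the protein's mean.

I would begin with one panel per protein, showing every fragment's normalised log signal at your five ages. Do this even if the same fragment always comes first, because a constant winner is entirely compatible with hidden change.

Then choose the summary panel by panel. Expect most antigens, including ZmpB's paralogues, to show ordinary age trends. Wherever the lines move together, your proposed score is fine. Wherever a single fragment responds, show it under its own name.

For ZmpB, and any other protein, a high level line above changing ones calls for splitting the result. Draw the dominant region as one curve, draw the other fragments beside it, and describe their trends separately.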